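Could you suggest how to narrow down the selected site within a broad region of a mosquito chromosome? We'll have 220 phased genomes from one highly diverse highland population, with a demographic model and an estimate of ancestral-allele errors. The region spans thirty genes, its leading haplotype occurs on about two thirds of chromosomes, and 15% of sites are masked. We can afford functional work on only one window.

A classifier that reads patterns across neighbouring windows suits this job, but the usual ones learn from a different stage of the process than yours. Whenever recognition rests on a feature of one form, other forms can be declared absent. Lung cancer cells can stain negative for a protein's internal tail even though a drug against its exterior works, possibly because splicing has changed only the tail.

For you, the recognised form is a fixed sweep, and a haplotype at two thirds suggests a partial one. A model trained solely on fixed sweeps can assign most partial hard sweeps to linked classes, with surprisingly few called soft. The likely reason is that a common haplotype among varied ones is what it has seen beside completed sweeps. You could centre on the correct window, reject it, and spend your budget elsewhere.

I'd train on nine classes, supplementing hard, soft, their linked classes and neutral with both partial types and their linked versions. Use 11 subwindows, final frequencies of 0.20 to 0.99 for partial sweeps, and 2,000 simulations per class, carrying your history, mask and ancestral-allele error rate. This should find most partial hard sweeps while barely affecting the original classes. Results elsewhere are mixed, so verify the gain against a five-class model on held-out sweeps near your frequency, and see how often adjacent windows are still confused before committing to one.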